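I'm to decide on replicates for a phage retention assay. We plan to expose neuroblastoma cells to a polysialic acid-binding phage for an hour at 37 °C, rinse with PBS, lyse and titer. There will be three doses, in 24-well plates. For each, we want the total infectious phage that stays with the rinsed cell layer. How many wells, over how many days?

Before counting wells, am I replicating the right measurement? A lysate pools whatever was in the cells with whatever was on them, and repetition never averages that away. Read as uptake, these titers would be too high. For uptake I'd have to compete off the surface phage with soluble polysialic acid, since acid strips it incompletely, and double the wells to subtract unlysed controls.

But we're asking for the total that stays with the layer. Surface phage may be most of it, and belongs in the answer. So rinsing and lysing is right. I'll start with triplicate wells per dose on three separate days, 27 altogether, treating days as the independent replicates.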